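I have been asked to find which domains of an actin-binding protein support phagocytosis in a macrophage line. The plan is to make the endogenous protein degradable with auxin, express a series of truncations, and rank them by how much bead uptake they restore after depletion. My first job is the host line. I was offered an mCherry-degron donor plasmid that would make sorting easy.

Every rescue score depends on a gap between vehicle and auxin. mCherry could weaken the protein enough that uptake has already bottomed out in vehicle, erasing that gap even though degradation works. I don't need to watch this protein, so I will fuse just a linker, minimal degron and HA. That means enriching with a separately expressed drug marker, genotyping clones and blotting for HA. Small tags aren't guaranteed harmless, so before making truncations I will compare bead uptake in parent and tagged cells, each with and without auxin.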